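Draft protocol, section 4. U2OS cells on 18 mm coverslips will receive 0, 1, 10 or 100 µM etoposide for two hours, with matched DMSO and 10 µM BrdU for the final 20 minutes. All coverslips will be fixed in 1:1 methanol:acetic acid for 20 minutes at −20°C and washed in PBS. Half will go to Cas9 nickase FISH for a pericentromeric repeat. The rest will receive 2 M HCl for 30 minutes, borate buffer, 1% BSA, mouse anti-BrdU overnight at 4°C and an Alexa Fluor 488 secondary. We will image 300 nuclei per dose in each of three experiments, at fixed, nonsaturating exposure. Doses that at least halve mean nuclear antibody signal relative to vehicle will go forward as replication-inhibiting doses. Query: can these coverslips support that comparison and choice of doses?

The fixative seems to have been chosen for the FISH half, so we should first ask what it does to the BrdU half. Methanol and acetic acid permeabilize cells and extract some proteins, including histones. That could matter for a protein epitope, but BrdU is covalently built into DNA, which this fixation retains well. The fixative need not expose the epitope either, because 2 M HCl does that. The acid also depurinates DNA, but 30 minutes is a conventional treatment, and borate neutralizes it before the antibody arrives.

Etoposide does more than slow replication, since it traps topoisomerase II and produces breaks. Could broken DNA wash out and mimic inhibition? We would expect mostly large fragments that stay in the fixed nucleus, and two hours is early for extensive apoptotic fragmentation in U2OS. Could breaks instead improve antibody access and mask inhibition? That would be a greater worry with native staining, but here we denature every sample. Those breaks might complicate nickase FISH, but that uses separate coverslips and doesn't enter our dose choice.

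DMSO is matched, and a 20-minute BrdU pulse is too brief to cause much disturbance of its own. BSA and the mouse antibody pose no special problem in human cells, and Alexa Fluor 488 is added after the acid is gone.

Now consider what we are averaging. Mean nuclear signal combines the fraction of cells in S phase with how much each incorporates. Two hours allows little redistribution around the cell cycle, so a halving should mainly reflect reduced synthesis. With 300 nuclei in each of three experiments and a fixed, nonsaturating exposure, we should resolve a large change across these tenfold dose steps. Antibody signal need not be exactly proportional to synthesis, but our criterion is defined on signal. Nonspecific fluorescence would pull the ratios toward one, and we can estimate it from the BrdU-negative nuclei already on the vehicle coverslips.

I am confident these coverslips can support the comparison. We should keep the protocol as written, subtract that background, and take forward the doses that at least halve the mean.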